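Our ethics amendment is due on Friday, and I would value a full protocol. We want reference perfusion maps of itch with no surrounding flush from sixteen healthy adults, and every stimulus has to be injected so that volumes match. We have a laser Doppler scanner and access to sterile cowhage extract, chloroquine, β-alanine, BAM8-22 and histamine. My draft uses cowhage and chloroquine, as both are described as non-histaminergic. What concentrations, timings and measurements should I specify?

Replace both of your chosen agents. Cowhage is nearly flare-free as spicules, but injected extract causes more pain and roughly ten times the vasodilated area. It probably reaches deeper mechano-insensitive C-fibres, and recruiting even a minority of these seems enough for an axon-reflex flare. Injected chloroquine also flares, with pain and little itch. β-Alanine and low-dose BAM8-22 mainly excite mechanosensitive fibres and suit your purpose. BAM8-22 can release mast-cell histamine, but a small local erythema is no reason to reject it.

1. Prepare β-alanine at 8.9 mg/mL (100 mM) and BAM8-22 at 0.04 mg/mL (about 20 µM) in synthetic interstitial fluid at pH 7.4. Do not copy spicule-loading recipes, which are respectively 10 and 100 times stronger.
2. Give 50 µL intracutaneously at separate volar forearm sites, leaving at least 10 minutes between injections. Include vehicle and histamine controls.
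3. Scan a field of about 4.5 × 4.8 cm from 30 cm, at baseline and at 1.5 and 3.5 minutes after injection.
4. Ask for separate itch and pain ratings from 0 to 10 every 10 seconds for 6 minutes.
5. Multiply the number of pixels exceeding baseline noise by the pixel area, and keep the larger result from the two post-injection scans.
6. Start with about 1 cm² as the threshold for widespread flare. Check it against your controls, since purely local responses can run slightly over.
7. Pilot every combination of agent, dose and route before labelling any map. In the main series, review each trial with spreading flare or peak itch below 1, as individuals can depart from the average.

These recommendations have a narrow evidence base in healthy adults, and the depth explanation is an inference, so write the pilot into your amendment. Validate again if you raise a dose, change body site or move to diseased skin.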